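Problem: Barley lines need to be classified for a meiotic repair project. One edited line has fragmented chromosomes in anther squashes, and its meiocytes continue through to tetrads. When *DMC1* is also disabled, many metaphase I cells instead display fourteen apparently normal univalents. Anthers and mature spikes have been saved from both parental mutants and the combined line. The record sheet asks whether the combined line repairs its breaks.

Action: Leave the entry open until you have examined anaphase II or early telophase II. Before sisters separate, broken pieces may stay in position and make a univalent appear complete. Score around 50 late cells per line across several plants, and compare the fragmented fraction and fragment counts with both parents. Enter "repaired" only when breaks are known to form and late damage is about as low as with *dmc1* alone. Grains per spike should also approach the *dmc1* value, provided that parent sets enough grain to compare.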